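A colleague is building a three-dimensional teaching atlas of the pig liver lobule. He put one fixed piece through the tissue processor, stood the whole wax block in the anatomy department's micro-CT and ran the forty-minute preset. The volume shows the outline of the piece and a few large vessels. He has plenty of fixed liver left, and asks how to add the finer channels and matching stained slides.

Optimise a paraffin pilot before changing the preparation: punch a narrow core, scan overnight or longer, correct drift and apply phase retrieval. His preset probably buried faint boundaries in noise. Liver succeeds in some laboratories and disappoints in others, so he should section that core and compare.

Should the channels remain hidden, freeze-drying fixed, unstained pieces will outline them with air. He can embed them afterwards for H&E and immunostaining, validating both for pig tissue. The atlas should explain that drying largely preserves layout but can leave about 30% of the volume, meaning two-thirds of the length.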